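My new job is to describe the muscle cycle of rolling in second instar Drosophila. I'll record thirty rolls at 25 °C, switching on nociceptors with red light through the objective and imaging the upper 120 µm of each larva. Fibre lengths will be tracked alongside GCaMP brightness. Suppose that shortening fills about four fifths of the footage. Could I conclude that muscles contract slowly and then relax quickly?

Anyone would first ask whether slow GCaMP decay exaggerates the time spent contracting, but I'll be timing changes in length, which don't depend on it.

The weaker link is turning a share of footage into a share of the cycle. That works if my window falls on the cycle at random. Here I deliver the stimulus through the window, and any movement organised around the stimulus position will also be organised around my line of sight.

I see about half the animal's thickness, so each roll shows me either muscles entering the C-bend or muscles emerging from it. Which should predominate? I'd have guessed relaxation, imagining a retreat from harm, but larvae actually roll toward the side receiving nociceptive input. With blue light through the objective, about 80% of rolls present contraction, probably because the nearer nociceptors are more strongly activated, and my red light may produce a similar bias. I could therefore get my supposed result even if shortening and lengthening took exactly the same time.

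So no, the proportion would most likely reflect which phase my trigger puts in view. I need to time each process directly. I'll record at about 60 frames per second, label each roll by visible phase as well as direction, and keep the two views apart in the analysis. I won't treat a muscle's disappearance into the bend as the end of its activity, since fibres blur together there. For ten relaxing views I should plan on about sixty rolls. If that is too many, I'll activate the downstream Goro command neurons, which can give either view, and time both phases under that one trigger.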